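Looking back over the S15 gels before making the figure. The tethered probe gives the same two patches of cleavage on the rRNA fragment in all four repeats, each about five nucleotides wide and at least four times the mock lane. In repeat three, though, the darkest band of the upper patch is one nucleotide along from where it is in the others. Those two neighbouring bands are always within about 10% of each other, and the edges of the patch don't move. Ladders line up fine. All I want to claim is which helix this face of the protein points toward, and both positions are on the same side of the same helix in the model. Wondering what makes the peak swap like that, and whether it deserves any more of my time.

It doesn't deserve any more time, so go ahead and make the figure. Two bands within 10% of each other are effectively tied, and ordinary variation will occasionally reverse their order.

The iron sits on a flexible tether and produces diffusing radicals, so you expect a broad maximum spread over neighbouring nucleotides. A small difference in background subtraction, band shape or placement of the quantification boxes is then enough to decide which looks darkest. A real change in the protein's position should move the patch as a whole, and your edges stay put. Either peak position gives you the same helix anyway.

For the figure, I would do the following:

- Show a representative gel with the mock lane and ladder, and bracket both patches.
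- Colour each whole patch on the model, giving the two neighbouring nucleotides the same intensity class.
- Mark the tether site so readers can see which face of S15 points toward the helix.

Keep repeat three in any averages. If you include an intensity profile, normalise to the summed signal across the patches, so that the scale doesn't depend on which band happens to win. The legend only needs to say that both patches appeared in all four experiments at four or more times the mock signal.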